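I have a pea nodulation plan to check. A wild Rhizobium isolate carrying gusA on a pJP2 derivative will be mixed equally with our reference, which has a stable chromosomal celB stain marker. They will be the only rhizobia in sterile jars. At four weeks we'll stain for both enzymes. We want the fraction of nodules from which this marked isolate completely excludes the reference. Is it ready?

Four weeks of unselected growth gives cells time to drop a plasmid, and descendants relieved of such baggage can become common. Some wild isolates do lose pJP2 despite its par genes. Their nodules may stain partly or not at all, making them look weak if only stained nodules are credited to them.

That may well happen here. But to distort my answer, it would have to move a nodule between "contains the reference" and "doesn't". The reference's own stable stain decides that. With no third rhizobium present, a nodule without it belongs to the isolate, whether or not gusA remains.

I'll run the plan unchanged. For each plant I'll count all nodules, count those with no celB staining, and report the second number divided by the first.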